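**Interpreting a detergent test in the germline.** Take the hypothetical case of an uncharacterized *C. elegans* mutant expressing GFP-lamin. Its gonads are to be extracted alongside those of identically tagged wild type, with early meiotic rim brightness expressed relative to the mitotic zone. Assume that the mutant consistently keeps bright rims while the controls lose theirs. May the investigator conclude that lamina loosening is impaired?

The conclusion is sound. Extraction can mislead when a mutant appears normal, because some partial phosphorylation mutants shed lamin in detergent yet lack the usual meiotic decrease in rim-to-interior ratio. Such results call for imaging unextracted gonads.

Here, however, the mutant holds on to its lamin, and the parallel controls show that the detergent worked. Retention in early meiotic nuclei is itself the abnormality, so no further assay is needed to establish it. The investigator should compare retention between genotypes, treating each gonad as one observation, and report a defect in lamina loosening.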